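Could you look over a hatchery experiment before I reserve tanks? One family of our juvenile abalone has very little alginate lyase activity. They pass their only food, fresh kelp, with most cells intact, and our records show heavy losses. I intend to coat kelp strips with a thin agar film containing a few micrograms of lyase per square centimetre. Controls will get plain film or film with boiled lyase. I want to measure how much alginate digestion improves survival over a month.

Reserve tanks for a fourth film containing an equal mass of serum albumin. Your abalone barely reach the protein inside kelp, so even micrograms of exposed protein, boiled lyase included, may keep some alive. Comparing lyase with plain film would credit that nourishment to catalysis.

Provisionally put both protein controls halfway between plain film and active lyase, and replicate tanks enough to detect those smaller differences. Run a pilot, since this expectation comes from limited insect evidence. Then estimate catalysis from active versus boiled lyase, and nourishment from albumin versus plain film.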